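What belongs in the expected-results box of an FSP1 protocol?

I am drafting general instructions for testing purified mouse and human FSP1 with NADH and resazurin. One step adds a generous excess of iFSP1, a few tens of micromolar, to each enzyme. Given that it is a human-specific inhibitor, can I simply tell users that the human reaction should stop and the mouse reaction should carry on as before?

That wording would have users discarding good protein. Purified mouse FSP1 is inhibited by iFSP1 in this assay, with an IC50 of about 13 μM, while the human value is about 0.3 μM. Your generous excess hits both.

Have users titrate the inhibitor against verified protein from each species, normalize initial rates to DMSO, and fit against log concentration over three independent runs. In the box, write: "High doses inhibit both enzymes. Pass a preparation whose curve matches the reference for its species, measured under the same conditions."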